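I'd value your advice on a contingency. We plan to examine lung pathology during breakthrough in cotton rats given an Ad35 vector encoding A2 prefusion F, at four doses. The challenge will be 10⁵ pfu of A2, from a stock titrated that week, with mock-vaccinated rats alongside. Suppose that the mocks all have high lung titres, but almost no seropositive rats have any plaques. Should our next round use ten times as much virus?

People would normally suspect a weak virus stock, but well-infected mocks would rule that out.

Look instead at the assumption that protection is a matter of degree, which enough force will overcome. Against a closely matched challenge it can behave more like a switch. Once a subject has responded at all it is protected, and extra force may injure everybody without producing the failures you want.

Your A2 antigen and A2 challenge are such a match. For the related Ad26 vaccine, a tenfold increase leaves seropositive lungs almost uniformly plaque-free, even at low vaccine doses, and tends to increase alveolitis in controls and vaccinees. I can't promise that Ad35 behaves identically, but you risk another round without breakthrough, and with a higher baseline against which to detect harm.

I would leave the inoculum alone and change two other things. With Ad26, the productive combination is RSV B Wash 18537 at 10⁵ pfu and a barely immunising dose of 2×10⁵ to 6×10⁵ viral particles. The strain change fails by itself, because higher doses cross-protect. Your window may lie elsewhere, so run a small pilot with doses two- to threefold apart, aiming for seroconversion in about three quarters. Challenge with the B strain at seven weeks and take lungs five days later. Commit to a full round once the pilot shows antibodies and lung virus in the same animals.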